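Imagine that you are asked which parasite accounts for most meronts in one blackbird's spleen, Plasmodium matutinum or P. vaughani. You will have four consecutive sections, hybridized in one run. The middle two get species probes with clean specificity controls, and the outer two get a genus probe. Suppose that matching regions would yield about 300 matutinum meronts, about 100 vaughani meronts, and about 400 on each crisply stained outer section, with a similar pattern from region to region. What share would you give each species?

You probably want to add the species counts and divide, and here you would be right. Let us see what entitles you to do it.

That calculation assumes that the two probes between them account for the meronts in the tissue. In co-infected blackbirds they sometimes do not, even after passing their controls. A genus probe then finds more than both together. We cannot say from such a gap whether the species probes are less sensitive or some meronts lack their targets. The first thing to try in that event is to leave the gap unassigned and give each share as a range, although how well that performs in tissue is not established.

Now take our spleen step by step. First, are the slides comparable? They are consecutive, they shared a run, and we are counting the same regions on each.

Second, can we trust the labelling? The species controls are clean and the genus staining is good. That matters, because a faint genus slide could agree with the species total by missing meronts too.

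Third, is there enough to count? A handful of meronts would settle nothing, but we have hundreds.

Fourth, average the two genus counts and call the result G. It is about 400, and the two slides agree.

Fifth, add the species counts, A and B. Three hundred plus one hundred is 400, and the agreement holds across regions. There is no deficit to report, nor any excess to send us back to check cross-hybridization and genus staining. This is the fact that decides the case.

Finally, calculate A/(A + B), which is 300/400. The next specimen will need its own comparison. For this one, report about 75% P. matutinum and 25% P. vaughani, and call P. matutinum predominant.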